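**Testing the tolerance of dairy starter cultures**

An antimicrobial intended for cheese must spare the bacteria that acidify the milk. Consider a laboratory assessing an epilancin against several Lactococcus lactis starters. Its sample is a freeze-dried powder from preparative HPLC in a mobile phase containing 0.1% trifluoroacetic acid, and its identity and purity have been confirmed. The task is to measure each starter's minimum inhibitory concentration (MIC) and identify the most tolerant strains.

Simply dissolving the powder in water risks overstating what the starters can withstand. Cationic lantibiotics retain trifluoroacetate as a counterion, and in epilancins it can substantially lower apparent potency. A control containing trifluoroacetate alone offers no reassurance, because it cannot reveal an effect on the peptide.

The remedy is counterion exchange. The powder is dissolved in 2 mM HCl, frozen in liquid nitrogen, and lyophilized overnight, for a minimum of three rounds. Multiplying the micromoles of peptide by its number of basic groups gives the milliliters needed for two equivalents per round. Much stronger acid endangers dehydroamino acids. Only the final solid is dissolved in sterile water, quantified, and diluted twofold for testing. Mass spectrometry checks that the peptide survived, while fluorine NMR or ion chromatography checks that the trifluoroacetate has gone.

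Support for this practice comes from limited work on epilancin 15X, and unrelated peptides may gain nothing. Its importance for a given starter can be judged by assaying exchanged and reserved original material together, in replicate and at equal molar concentrations.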